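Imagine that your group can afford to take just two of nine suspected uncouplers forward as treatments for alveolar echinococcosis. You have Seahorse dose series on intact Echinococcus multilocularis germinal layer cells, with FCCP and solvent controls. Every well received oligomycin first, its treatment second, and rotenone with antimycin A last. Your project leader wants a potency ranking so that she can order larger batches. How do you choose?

Your ranking is only as good as its denominator. These cells may respond to uncouplers yet ignore the closing inhibitors. Subtract that last reading, and you could be dividing by noise and ordering the wrong compounds. Only one laboratory has described this, so test inhibitors against vehicle, with mammalian cells as your positive control.

If the parasite trace stays flat, subtract nothing. Divide each well's treatment-induced rise by its rate just before treatment. Plot that against dose, compare effective concentrations as well as peaks, and advance compounds that also dissipate membrane potential.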